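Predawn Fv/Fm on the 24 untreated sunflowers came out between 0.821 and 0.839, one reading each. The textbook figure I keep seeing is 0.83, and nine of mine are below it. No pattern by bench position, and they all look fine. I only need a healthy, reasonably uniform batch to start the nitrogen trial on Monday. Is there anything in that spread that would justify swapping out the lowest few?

No, keep all 24. The textbook 0.83 is an approximate value for healthy leaves, and 0.821 to 0.839 is a very tight spread around it. Ordinary leaf variation and measurement noise easily cover that range, so the lowest few might well be different plants tomorrow.

For a nitrogen trial, starting size matters much more. Before Monday, I would do the following:

1. Record height and leaf number, and group similar plants into blocks.
2. Assign the nitrogen treatments at random within each block, keeping each block together on the bench.
3. Take baseline chlorophyll readings if you have a meter, since chlorophyll usually responds to nitrogen shortage well before Fv/Fm does.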